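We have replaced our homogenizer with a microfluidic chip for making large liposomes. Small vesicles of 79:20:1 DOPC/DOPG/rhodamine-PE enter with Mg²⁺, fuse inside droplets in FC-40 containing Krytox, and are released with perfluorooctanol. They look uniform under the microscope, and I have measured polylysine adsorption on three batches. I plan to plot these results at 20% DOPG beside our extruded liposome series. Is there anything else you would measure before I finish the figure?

Plotting those points at 20% could understate their DOPG content about twofold. Droplet fusion and release retain DOPC and rhodamine-PE only about a third as well as DOPG, which would put your product above 40%. Your chip uses the same oil and release chemistry, so expect enrichment, whereas the extruded series should match its recipe.

Run the starting mix and released liposomes by LC-MS with internal standards. Divide each lipid's final standardized signal by its initial one, then divide by the DOPG ratio to get its relative retention rᵢ. To place your existing points, multiply each starting fraction by rᵢ and rescale the total to 100%.

For new batches with target fractions tᵢ, mix xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). A retention of one third suggests about 7.7% DOPG for a 20% product, so try 5%, 8% and 11%. That factor rests on limited evidence from homogenized droplets, and the correction is untested. Use your chip's own values, watch for lower vesicle yield, and remeasure the finished composition before assigning a position on the axis.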